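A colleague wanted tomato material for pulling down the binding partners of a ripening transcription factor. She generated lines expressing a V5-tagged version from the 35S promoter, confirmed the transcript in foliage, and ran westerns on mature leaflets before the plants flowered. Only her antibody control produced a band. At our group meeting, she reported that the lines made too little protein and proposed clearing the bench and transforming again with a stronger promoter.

Results like these can arise when an organ transcribes a transgene well but breaks down its product quickly. A western reports what remains at harvest, and a regulator that vanishes from foliage may still accumulate where the plant normally uses it. Her leaflets therefore cannot tell her what the fruit will contain, and a stronger promoter might meet the same obstacle.

She should let the plants fruit, look up the ripening stage and tissue in which the endogenous transcript is highest, and blot that material beside leaflets and equivalent wild-type samples. If fruit gives a specific band, she should choose among her lines using fruit of equal ripeness. Stability there is only an expectation for this protein until that blot is done.

Meanwhile, she can hold live leaf protoplasts from her lines in 50 µM MG132 or solvent alone (DMSO), sampling at zero, two and four hours. Detection only with the drug would support proteasomal breakdown. Putting it in her extraction buffer would not answer the question. Before any pull-down, she should also verify that the fusion complements a mutant.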